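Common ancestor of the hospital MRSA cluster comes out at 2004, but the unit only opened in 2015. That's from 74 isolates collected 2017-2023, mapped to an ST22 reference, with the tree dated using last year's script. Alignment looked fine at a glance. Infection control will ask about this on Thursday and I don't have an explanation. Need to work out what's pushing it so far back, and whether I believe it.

My best bet is that the cluster contains several introductions of ST22. Their common ancestor could well date to 2004, somewhere else, so I wouldn't read it as the start of transmission on the unit.

Look first at the undated tree and SNP distances. ST22 gains roughly three SNPs per genome per year, so descent from one introduction in 2015 should leave most pairs within about 50 SNPs. In order of likelihood:

- Separate introductions would show as tight groups joined by long branches. Add local and public ST22 genomes, see whether they fall between your groups, and date each group separately.
- Recombination, mobile elements or mixed samples would show as dense SNP patches or a few long tips. Mask phage and SCCmec, run Gubbins, and drop samples with many mixed calls.
- The script may retain the reference or outgroup, misread dates, or use an old rate or alignment length. Confirm that 2004 belongs to your isolates' node and that the rate is around 1 to 2 × 10^-6 per site per year.
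- Weak temporal signal would give a flat root-to-tip plot and a wide interval. Rerun with a published ST22 rate.

If the date survives, believe it, with its interval. On Thursday, you can say: "This dates the isolates' shared ancestor, which can predate the unit. We are checking whether the strain arrived more than once."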